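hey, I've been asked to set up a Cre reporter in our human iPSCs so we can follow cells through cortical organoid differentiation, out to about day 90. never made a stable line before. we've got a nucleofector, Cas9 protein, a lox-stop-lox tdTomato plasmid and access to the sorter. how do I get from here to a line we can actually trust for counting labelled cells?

I'd knock the reporter into AAVS1 under a CAG promoter, because random integrants often silence during differentiation. Allow about three months, plus organoid validation.

- Check that your plasmid has AAVS1 homology arms and a selection marker. If not, reclone or get a ready-made donor.
- Nucleofect about a million cells with Cas9, a validated guide and 2 to 5 µg donor. Recover with ROCK inhibitor.
- Select after 72 hours (typically 0.25 to 0.5 µg/ml puromycin), then sort single tdTomato-negative cells.
- Check both junctions, copy number, karyotype, pluripotency and mycoplasma, and bank two or three clones.

Before counting, take a fully Cre-switched subclone and a no-Cre control to day 90. The first should stay nearly all red in each cell type, and the second dark. If it silences, try CLYBL.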